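After pre-incubation on ice, an antibody blocks the human cell-death protein BAK but seems useless against the mouse version. It binds mouse BAK more slowly, possibly because a loop must move aside, and works after pre-incubation at 30 °C. Conditions adequate for a reference can thus conceal what another candidate can do, even while the positive control succeeds.

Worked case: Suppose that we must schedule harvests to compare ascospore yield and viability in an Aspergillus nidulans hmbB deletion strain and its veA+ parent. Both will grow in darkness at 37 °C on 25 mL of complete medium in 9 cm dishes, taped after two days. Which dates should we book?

The dates depend on the plates. Like ice, the routine plate serves the reference and handicaps the newcomer, here probably through oxygen supply. The parent will thrive while the mutant makes tiny, nearly empty cleistothecia, exaggerating its sterility. Merely omitting the tape won't help, because this mutant also needs deep agar.

Pour 40–45 mL per dish, leave the lids unsealed, and sample the colony perimeter, where the few normal-sized bodies form. Then book separate plates for two, four and six weeks. Expect roughly 1,000, 10,000 and 100,000 spores per mutant body, with viability sliding from about 1% to nothing. If only one date is available, take four weeks.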